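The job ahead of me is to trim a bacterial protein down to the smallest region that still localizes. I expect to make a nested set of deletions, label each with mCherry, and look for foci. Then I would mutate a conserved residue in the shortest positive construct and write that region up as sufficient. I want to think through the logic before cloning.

The weak link is that every construct carries the same label. Losing foci in a mutant would prove the residue necessary, but the label could still be contributing. That happens with plasmid-expressed TlsN in E. coli grown in liquid. This short peptide gathers at the poles with mCherry and almost never with monomeric superfolder GFP (sfGFP). Its relevance to other fragments remains open, so my starting design should be able to detect the same thing.

I'll rest the claim on monomeric sfGFP with arginine at 206. Next to it go the R206A and N149Y variants, which dimerize and each recover TlsN foci. Nothing else changes, including linker, vector and inducer level.

I'll tally the proportion of cells with foci wherever the full-length monomeric fusion localizes. I also need diffuse tag-only controls and a blot showing similar amounts of intact protein. Function gets its own assay.

A region that works only on the two dimerizing tags will be written up as sufficient when dimerized. I'll drop the qualifier only when it works on the monomer.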